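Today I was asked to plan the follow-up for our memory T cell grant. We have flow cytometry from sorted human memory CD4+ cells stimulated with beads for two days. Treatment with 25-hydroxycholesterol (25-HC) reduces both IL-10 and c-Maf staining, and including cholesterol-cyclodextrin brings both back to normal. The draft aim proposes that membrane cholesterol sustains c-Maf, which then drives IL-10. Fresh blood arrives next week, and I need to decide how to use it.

I should spend the first cells on repeating the rescue and reading SREBP-2 target genes in it. Our aim treats the added cholesterol as a replacement for something the cells can no longer make. Yet cholesterol can reverse the repression caused by 25-HC, even though feedback ought to deepen it. In that event, even perfect rescue wouldn't establish a shortage or exclude upstream metabolites.

Each donor gets split four ways: vehicle, 25-HC, cholesterol and the pair together. The qPCR targets are LDLR, HMGCS1, FDFT1 and DHCR7. Relative expression is 2^(−ΔCt) over that donor's vehicle value, with ΔCt being target Ct minus reference Ct.

The double treatment decides the wording. Persistent repression with normal IL-10 would make bypass likely. Recovery of both would leave three explanations: we supplied cholesterol, synthesis restarted, or we neutralised 25-HC. I could then claim only that cholesterol opposed 25-HC and that IL-10 followed biosynthetic gene expression. This reversal is unexplained, so I can't predict it for our cells, timing or preparation.

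The remaining cells go to three jobs. First, I'll run atorvastatin doses around 5 µM, each with or without 250 µM mevalonate, because reversible suppression would argue that the pathway must be active. Mevalonate is a poor test against 25-HC itself, since enzymes below it are repressed as well.

Second, I'll try to reproduce the statin effect with prenyltransferase inhibitors, and to undo it with farnesyl pyrophosphate, geranylgeranyl pyrophosphate or calcitriol. That addresses the side branches.

Third, I'll assay cellular cholesterol, since we have never shown that it falls. An unchanged total wouldn't exclude a change in one membrane pool, or some role for lipid supply.

In the draft, c-Maf becomes a candidate mediator, because recovering alongside IL-10 doesn't show causation. I'll also budget for isotope tracing, as RNA can't give us synthesis rates.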